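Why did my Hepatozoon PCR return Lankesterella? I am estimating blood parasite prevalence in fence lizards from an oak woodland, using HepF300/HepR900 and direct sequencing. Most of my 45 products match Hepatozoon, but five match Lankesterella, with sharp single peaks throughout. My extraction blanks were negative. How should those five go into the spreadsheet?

Reads like these arise because the primers also amplify eimeriorinids, including Lankesterella, and favor them when Hepatozoon shares the sample. Sequencing shows the dominant product, so sharp peaks can conceal a co-infection.

Enter Lankesterella as present and Hepatozoon as unknown, since zeros could understate prevalence. Resolve all five with hemogregarine-specific PCR (the HEMO pair) or melt-curve qPCR. A smear showing gamonts also counts as hemogregarine-positive, but reserve "not detected" for a negative molecular retest. Few cases underpin this preference, so check known mixtures if you need to gauge it.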